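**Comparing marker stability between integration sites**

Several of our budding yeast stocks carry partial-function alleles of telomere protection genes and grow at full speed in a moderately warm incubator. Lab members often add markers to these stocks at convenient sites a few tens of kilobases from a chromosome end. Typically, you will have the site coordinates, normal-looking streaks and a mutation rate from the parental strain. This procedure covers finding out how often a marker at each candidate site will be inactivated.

1. **Treat sites within about 90 kb of the end as suspect.** Good streaks do not justify borrowing the parental rate. Resection can pass 70 kb in a minority of cells, whose exposed DNA then supplies most mutations. A marker at 50 kb may mutate four times as often, compared with roughly seven times at 30 kb and twice at 70 kb.

2. **Search the interval for oppositely oriented repeats.** Single strands can fold back and rearrange. Flag 300 bp pairs even 30 kb apart, and close pairs with only three-quarters identity.

3. **Count cells with Ddc1 foci at your working temperature.** Uncapping can be common in a stock that grows well.

4. **Test each site with CAN1, after deleting the original copy.** Include a site well beyond 90 kb and matching parental strains. Step 1 draws on only one allele and arm, and your boundary may differ.

5. **Put ADE2 beside the reporter.** Where no essential gene lies farther out, resistance may mean the tip was lost. Low-adenine plates show this as red colonies, while mutation leaves them white.

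6. **Warm only the test cultures.** Maintenance and selection belong at 23°C, so that uncapping adds no mutations before or after semi-permissive growth.

7. **Calculate rates from a minimum of twelve cultures per strain.** Raw frequencies depend on when mutants arose. Solve μ = f/ln(Nμ), where μ is rate, f is mutant frequency and N is final cell total. Compare medians with 95% confidence intervals, adding cultures to resolve a doubling or less.

8. **Verify the cause.** With single-strand exposure, REV3 deletion should abolish the surplus. UV at around 45 J/m² should also inactivate both linked genes specifically in the capping mutant, through changes at pyrimidines of the intact strand.

9. **Record the innermost affected site and the temperature.** This marks how far tracts extend in survivors, although most may be much shorter. For a stable marker, choose an unaffected site farther in or use fully permissive conditions.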